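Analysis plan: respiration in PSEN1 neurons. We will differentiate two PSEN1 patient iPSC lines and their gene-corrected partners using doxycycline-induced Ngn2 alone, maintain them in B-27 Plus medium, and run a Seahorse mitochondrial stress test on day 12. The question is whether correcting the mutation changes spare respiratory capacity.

Medium and age will be design factors. Presenilin-mutant neurons can look normal at day 12 in B-27 Plus yet fall below unrelated controls in a reduced-antioxidant recipe, where Ngn2 alone needs until day 20 to give a clear gap. Laboratories disagree on this, and corrected pairs may behave differently, so we will test it here.

At doxycycline withdrawal on day 5, half of each line's wells will receive routine medium. The remainder will receive Neurobasal Plus with 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8, renewed every three days.

On days 12 and 20, we will count cells and calculate maximal over basal respiration, subtracting non-mitochondrial consumption from both. Each patient line will be compared with its partner within medium and day.

Whether antioxidant removal or another ingredient is responsible, the recipe will become our primary condition if it repeatably exposes or enlarges a deficit while corrected neurons remain healthy. Otherwise, we will retain B-27 Plus.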